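Several tests may be worth little more than one if a single fault can mislead them all. Cell biologists time protein export by releasing a fluorescent cargo from a tether. After long starvation, the cargo can arrive late although other assays show normal transport, possibly because release is slow. More cargoes on that tether cannot settle the matter, so one needing no release is included.

Similarly, a crystal structure and a computer prediction can both depict a long, thin protein that actually doubles back into a short bundle. Both probably favour the same wrong arrangement among several of similar energy. X-ray scattering in solution exposes the difference. In each case, the informative measurement avoids the step on which the others rely.

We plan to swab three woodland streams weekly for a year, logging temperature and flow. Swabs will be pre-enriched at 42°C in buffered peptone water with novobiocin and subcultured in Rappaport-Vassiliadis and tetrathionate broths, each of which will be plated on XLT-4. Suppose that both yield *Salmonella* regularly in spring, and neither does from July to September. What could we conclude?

Growth in selective broth is this survey's tether, since nothing is seen without getting past it. The broths differ chemically, but so much do crystallisation and computation differ that difference alone is clearly no protection. If summer cells fare badly in both liquids, we would announce a seasonal absence from streams that still carry the organism. We could conclude only that broth recovery fell.

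Such joint failures do occur with surface water, and recovery can stay low for months, although cell stress is only a proposed explanation. *Salmonella* missed by both broths can still grow from pre-enrichment streaked directly onto XLT-4, so a double negative is insufficient. Include that plate from the first week, incubating at 37°C, reading at 24 and 48 hours, and confirming by agglutination or PCR. Retain the broths, because the plate is not known to replace them. Score a swab positive by any route, and plot the year with and without the direct-only positives before claiming a summer decline.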